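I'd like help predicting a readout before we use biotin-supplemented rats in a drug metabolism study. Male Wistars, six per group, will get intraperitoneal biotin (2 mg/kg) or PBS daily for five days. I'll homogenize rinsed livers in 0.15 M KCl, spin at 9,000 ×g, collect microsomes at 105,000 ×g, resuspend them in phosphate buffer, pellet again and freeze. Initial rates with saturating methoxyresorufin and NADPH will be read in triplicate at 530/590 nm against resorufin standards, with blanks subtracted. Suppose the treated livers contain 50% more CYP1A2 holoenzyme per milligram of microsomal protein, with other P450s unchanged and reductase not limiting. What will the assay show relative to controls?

The second pelleting is the useful detail, because it settles whether leftover biotin could affect the reaction directly. Free biotin is small and water-soluble, so it leaves with the supernatants, and the trace remaining is diluted again in the assay. It also neither absorbs nor fluoresces at your wavelengths. Carryover will not distort the comparison.

With substrate and NADPH saturating and reductase sufficient, the initial rate follows the amount of active enzyme. Expect treated microsomes to make roughly 1.5 times as much resorufin per minute per milligram as controls. Methoxyresorufin O-demethylation mainly reflects CYP1A2, though the unchanged contribution from other P450s will trim the increase: if CYP1A2 supplies 80% of control activity, you would see 1.4-fold.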